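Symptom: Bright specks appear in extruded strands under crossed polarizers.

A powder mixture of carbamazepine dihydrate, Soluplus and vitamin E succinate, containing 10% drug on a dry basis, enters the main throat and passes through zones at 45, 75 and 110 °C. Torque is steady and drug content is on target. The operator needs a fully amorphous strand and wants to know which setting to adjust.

Likely cause: The drug dehydrates in the early zones, passes through a short-lived disordered state, and recrystallizes at about 85–90 °C. The carrier softens too late to capture it. Hotter final zones then have to dissolve ordinary anhydrous crystals.

Remedy: Change the order of addition.

1. Confirm by calorimetry that this lot shows an exotherm after water loss.
2. Send the excipients alone through two kneading blocks at 140 °C.
3. Hold the barrel at about 60 °C from a downstream port through the die. Measure the melt itself, and plasticize to roughly 1,000–10,000 Pa·s.
4. Dose fully hydrated drug at that port, at dry throughput × drug fraction / (1 − hydrate water fraction). For 6 g/min at this loading, use 0.69 g/min.
5. Fit a 90° kneading block directly after the port, then long-pitch conveying elements. Conveying alone allows recrystallization even at low loading.

Verification: Repeat the microscopy beside a strand made identically from anhydrous drug. For persistent specks, strengthen or advance the mixing, or lower the loading, before raising temperatures.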